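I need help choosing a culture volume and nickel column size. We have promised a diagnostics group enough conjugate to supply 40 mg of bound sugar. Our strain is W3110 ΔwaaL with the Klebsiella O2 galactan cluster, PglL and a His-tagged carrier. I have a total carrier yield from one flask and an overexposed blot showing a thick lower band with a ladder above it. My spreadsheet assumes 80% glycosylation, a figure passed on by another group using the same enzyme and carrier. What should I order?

Hold the order until you have replaced that 80% with your own measurement. Conversion does not transfer between hosts, even with the same enzyme and carrier. Although W3110 makes no O-antigen, it keeps native O-antigen genes that can suppress glycosylation after waaL is gone. For O2 galactan with PglL, removing them can change sugar yield, and therefore culture volume, roughly tenfold.

1. Check the genotype to see whether wbbH through wbbL remain.

2. Repeat the anti-His blot without saturation. Calculate G/(G+U) from the background-corrected whole ladder, G, and unmodified band, U. Authenticate the ladder with O2 antiserum and a control lacking PglL. If conversion is already high, as it can be, keep the host and go to step 6.

3. Confirm galactan synthesis by immunostaining a ligase-positive strain carrying the cluster. This does not demonstrate efficient transfer to protein.

4. If conversion is low, delete the five genes from wbbH through wbbL using lambda Red, then excise the marker. Retain wecA and other required initiation and precursor genes. The deletion could hurt if your construct relies on one of the lost enzymes.

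5. Put identical plasmids into both hosts. Add 1 mM IPTG at an OD600 of 0.6-0.8, grow for 10-12 hours at 30 °C, and measure conversion again.

6. Purify pilot batches and assay conjugate sugar per litre. A higher fraction might merely reflect less carrier.

7. If conversion remains poor, examine glycan supply and expression balance, including the PglL level.

8. Divide 40 mg by the final host's purified sugar yield in mg per litre to obtain the culture volume, and add a margin. Size the column from that pilot's total tagged protein, because bare carrier also occupies nickel resin.

The pilot matters because evidence for the deletion covers few glycan and carrier combinations, and neither the responsible gene nor the mechanism is known.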